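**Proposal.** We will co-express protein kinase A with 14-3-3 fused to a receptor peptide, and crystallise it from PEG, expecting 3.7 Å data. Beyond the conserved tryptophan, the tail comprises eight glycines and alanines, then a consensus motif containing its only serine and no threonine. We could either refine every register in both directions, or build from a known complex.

**Review.** A catalyst acting on a composite molecule, followed by a low-resolution readout, can let a side product pass as the target. In fusions like this, the kinase can apparently phosphorylate a linker serine preceding the motif's arginines, and 14-3-3 can bind it backwards. That is the reason for counting residues from the folded domain and testing both directions.

Such a substitution needs a second phosphorylatable residue, however. Glycine and alanine cannot accept phosphate, so this tail has one candidate, with its arginines on the normal side. Take the second option: place the motif's phosphoserine as in the known complex, and refine as usual.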